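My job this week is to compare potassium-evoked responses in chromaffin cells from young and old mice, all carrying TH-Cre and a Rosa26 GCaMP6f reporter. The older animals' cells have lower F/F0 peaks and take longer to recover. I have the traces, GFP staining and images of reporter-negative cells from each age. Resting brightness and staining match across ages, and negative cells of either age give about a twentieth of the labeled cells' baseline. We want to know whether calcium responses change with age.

Before trusting ratios from this driver, I need to know what makes up F0. TH-Cre can leave some cells barely fluorescent, and those can show much smaller ratios with ordinary kinetics. Autofluorescence is the suspected cause, and it can also increase with age.

My controls settle that. The measured rise, F/F0 − 1, equals the true rise multiplied by G/(G + A), where G is resting indicator fluorescence and A is autofluorescence. That factor is about 0.95 at both ages, so I lose only about 5% of the rise, equally in each group. The matching GFP staining agrees, and a constant addition to the baseline could not slow recovery anyway.

I will therefore run the normal analysis. I will subtract cell-free background, divide by the prestimulus mean, and extract peak, time to peak and half-width. Then I will summarize by mouse and compare ages, with no split by brightness. If the differences hold across animals, I will report altered calcium responses and propose testing calcium entry and clearance, since these traces alone cannot tell me which has changed.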